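You might think that an enzyme pair giving poor yields must include a dud. But anchor pathway enzymes on yeast fat droplets, and two that each help alone can together make less than the better one. They probably crowd each other on the surface. When room is limited, performance alone doesn't predict performance in company.

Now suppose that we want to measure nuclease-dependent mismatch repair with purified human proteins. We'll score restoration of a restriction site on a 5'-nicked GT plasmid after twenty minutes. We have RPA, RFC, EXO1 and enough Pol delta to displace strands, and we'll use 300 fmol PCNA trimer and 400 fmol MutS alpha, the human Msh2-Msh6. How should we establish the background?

Look for what the components have to share. Whenever a newcomer occupies a limited platform, whatever was working there may do less. Our droplet is PCNA, and its two tenants are Pol delta and MutS alpha. A polymerase-only control could therefore overstate the background, and we'd discard real repair by subtracting it.

With budding yeast proteins, about 1.3 Msh2-Msh6 per PCNA trimer nearly eliminates strand displacement. That takes PCNA interaction, though not mispair binding, and competition is the likely but unproven explanation. Product returns when Exo1 or Rad27 is added. For human proteins, treat this as a suspicion.

So run Pol delta with its accessory proteins alone, with MutS alpha, with EXO1, and with both. Identify displacement by its slower, flap-bearing fragment. If MutS alpha empties its lane, raise PCNA well above 400 fmol in another tube, which should bring product back. Then judge the complete reaction against the one lacking only EXO1.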